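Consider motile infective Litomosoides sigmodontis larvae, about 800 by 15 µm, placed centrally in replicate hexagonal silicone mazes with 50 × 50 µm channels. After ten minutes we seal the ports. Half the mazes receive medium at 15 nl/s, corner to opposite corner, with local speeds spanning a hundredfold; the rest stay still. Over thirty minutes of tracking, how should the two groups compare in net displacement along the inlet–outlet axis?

A larva in these channels is about sixteen times longer than the channel is wide, so it moves by pressing its bends against the walls. It fills only about 7% of the cross-section, leaving medium free to pass. Where a single channel carries the whole 15 nl/s, the mean fluid speed is roughly 6 mm/s, and a hundredfold slower branch would run at roughly 60 µm/s.

We should ask whether this current could simply carry the larvae along. Wall contact lets an active worm brace itself, and its length hinders drifting around corners, but even the slow current travels roughly 10 cm in thirty minutes. Occasional slipping could therefore contribute appreciably. That would push larvae downstream, as would actively following the flow, so it affects our explanation of the displacement without changing the expected direction. Only sustained upstream crawling would reverse it, and we have little reason to expect that of larvae whose natural route follows lymph away from the skin.

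We therefore expect the flow group to shift towards the outlet. In still mazes, individuals may travel far, but neither end is favoured, so their mean signed displacement should be near zero. This comparison would establish that flow biases their movement. To call that bias active navigation, we would also need to show that immobilised larvae under the same flow fail to reproduce it.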